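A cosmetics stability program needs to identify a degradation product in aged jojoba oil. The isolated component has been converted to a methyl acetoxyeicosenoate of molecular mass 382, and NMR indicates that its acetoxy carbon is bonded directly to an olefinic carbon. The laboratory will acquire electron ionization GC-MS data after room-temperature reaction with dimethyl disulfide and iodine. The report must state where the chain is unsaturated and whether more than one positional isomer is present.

The sample will be split before derivatization, because the sulfur products alone cannot answer either question. An allylic acetate mainly loses its acetoxy group and acquires one methylthio group at either end of the allylic unit. A pure compound thus yields two isomeric alkenes, which a conventional reading could mistake for two degradation products.

The first portion will react for four days, as conversion after one is slight. The primary target will be mass 370, the ester minus 12, expected to make up somewhat over half of the mixture. Tris(methylthio) compounds at 464 should remain near one quarter.

The analyst will calculate the masses of the ester-side and methyl-side groups outside each possible three-carbon unit. Thioether fragments equal either mass plus 86, and tris fragments equal either mass plus 60. For a unit covering carbons 11 to 13, groups of 185 and 99 predict thioether ions at 271 and 185, and tris ions at 245 and 159.

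The front, apex and tail of each peak will be compared, with coeluting isomers entered as mixtures. A weak forerunner sharing the main spectrum will be provisionally called cis, and multiple tris peaks may be stereoisomers. NMR confirmation in CDCl3 will require signals near 1.97 ppm for S-methyl, 2.99 for the adjacent methine, and 5.17 and 5.40 for alkene protons coupled at 15 Hz.

The second portion will be hydrogenated over Adams' catalyst ahead of any hydrolysis, then acetylated and methylated as needed. Its alpha-cleavage ions will show how many oxygen positions exist. Each marks one end of a unit whose other two carbons formed the original alkene.

Any free alcohol examined should give predominantly the usual bis(methylthio) adduct after a day, but predominantly thioethers if subsequently hydrolyzed in acetonitrile/HCl. All proportions are provisional, given sparse evidence, and will be checked with a standard if time, temperature or iodine changes.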